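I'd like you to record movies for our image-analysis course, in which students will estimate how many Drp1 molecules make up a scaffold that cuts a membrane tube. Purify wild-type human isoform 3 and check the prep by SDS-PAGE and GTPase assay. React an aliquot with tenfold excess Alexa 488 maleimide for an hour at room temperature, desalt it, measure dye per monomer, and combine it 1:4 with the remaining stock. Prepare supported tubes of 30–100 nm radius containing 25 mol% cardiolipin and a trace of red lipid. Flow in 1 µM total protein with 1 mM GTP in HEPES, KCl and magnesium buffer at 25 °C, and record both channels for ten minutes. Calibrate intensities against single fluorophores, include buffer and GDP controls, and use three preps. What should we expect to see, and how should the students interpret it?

I expect green puncta to grow on the tubes, the red signal to dim beneath them, and some constrictions to snap. Cardiolipin at 25 mol% with 1 µM Drp1 and GTP should support this, and although the widest tubes may resist, the range includes narrow ones. The buffer control addresses spontaneous or light-induced breaks, while GDP should allow some binding without cutting.

The count, though, depends on labeled Drp1 entering scaffolds as readily as unlabeled Drp1, and my quality checks all come before labeling. Wild-type Drp1 has several native cysteines, and an hour with tenfold maleimide could modify enough of them to impair assembly, membrane binding or hydrolysis. Findings on this vary from lab to lab. Measuring dye per monomer says nothing about that. Worse, the untreated four-fifths could cut tubes by itself, giving convincing movies with scaffolds that are too dim. Students multiplying by five would then undercount. I don't know how severe the damage would be, but nothing in the present design would reliably expose it.

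I'll ask for gentler labeling, starting near 1.5-fold dye on ice and quenching at about 0.5 to 1 dye per monomer. Before we record course movies, each labeled aliquot must also cut tubes on its own at a rate close to its untreated parent, or be remade with less dye. Students can then take a punctum's background-subtracted intensity just before scission and divide it by the single-fluorophore intensity, the dyes per monomer and the mixing fraction of 0.2. At one dye per monomer, twenty fluorophores' worth of signal would mean about 100 molecules, give or take at least 20 from sampling alone. They should read that as the Drp1 present at a cut, which may exceed the minimum needed to make it.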